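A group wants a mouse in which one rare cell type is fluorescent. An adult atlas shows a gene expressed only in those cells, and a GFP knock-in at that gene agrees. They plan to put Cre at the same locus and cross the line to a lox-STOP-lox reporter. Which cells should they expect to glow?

The usual prediction copies the adult pattern, but that pattern shows only recent expression. Recombination is inherited, so the labeled population includes every cell with a recombined ancestor. The earlier that ancestor lived, the more of the body glows. Thus Tnfrsf17 (BCMA), confined to antibody-secreting cells in adults but briefly transcribed in 4- to 8-cell embryos, labels the whole mouse when it drives constitutive Cre.

Therefore, inspect your gene at each stage from oocyte through early post-implantation. Early transcripts suggest broad or mosaic labeling without proving it, so compare the first reporter litter's Cre carriers with their Cre-negative siblings.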